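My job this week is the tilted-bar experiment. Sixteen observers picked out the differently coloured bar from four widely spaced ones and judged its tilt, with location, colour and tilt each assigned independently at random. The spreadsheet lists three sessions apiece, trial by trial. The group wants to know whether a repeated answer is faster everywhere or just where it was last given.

Responses from two or more trials ago can speed answers at new locations even when the immediately preceding response does not. I'll therefore regress reaction time on eight lags together, crossing response match with location and controlling for colour. Strict specificity stands only if new-location benefits are demonstrably trivial both at lag one and over a preset older window. Delayed transfer has little evidence behind it yet, so I'll test that difference too. I'll also compare three decaying-history models by AIC: location-blind, same-location-only, and fading with distance d as exp(−d/σ).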